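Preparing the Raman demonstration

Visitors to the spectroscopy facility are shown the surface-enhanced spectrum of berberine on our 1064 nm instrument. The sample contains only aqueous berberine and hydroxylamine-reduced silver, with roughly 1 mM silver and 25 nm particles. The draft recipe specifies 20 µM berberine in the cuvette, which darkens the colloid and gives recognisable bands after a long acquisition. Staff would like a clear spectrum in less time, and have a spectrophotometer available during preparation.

When berberine is the only aggregating agent, its signal passes through a sharp maximum near 1 µM. It is undetectable at 0.1 µM and several times below the maximum at 10-100 µM, because the dose governs which aggregates form. This shape holds at 532, 785 and 1064 nm.

1. Lower the final concentration to 1 µM by mixing 100 µL of 20 µM stock with 1.9 mL of colloid. Adding more to cover the silver would leave the signal weak.
2. Acquire immediately, since aggregates change with time.
3. During rehearsal, also prepare 0.5, 2 and 5 µM mixtures and compare their 1242-1308 cm⁻¹ areas at equal age. The optimum is known only roughly, and monolayer arithmetic is too uncertain to refine it.
4. Run an extinction spectrum of each and look for the largest band near 700 nm, which tends to accompany the best signal. Darkening alone cannot identify the right mixture, because an excess also produces aggregates.
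5. Repeat the check if salt is added or the colloid recipe changes, since either may shift or remove the maximum.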